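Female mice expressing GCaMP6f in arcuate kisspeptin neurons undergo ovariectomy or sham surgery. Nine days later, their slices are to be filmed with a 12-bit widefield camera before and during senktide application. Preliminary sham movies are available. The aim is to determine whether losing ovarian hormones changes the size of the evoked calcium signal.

At fixed exposure and gain, peak counts equal D + PB(1 + R), where D is camera offset, P is light power, B is resting signal per unit power and R is the fractional rise. Avoiding saturation therefore requires P < (4095 − D)/[B(1 + R)].

Ovariectomy can increase B severalfold despite a constitutive promoter, comparable-looking protein levels and no more baseline events. The allowable power falls accordingly, so sham settings may clip. Because the factor is not well established, measure B and R in both groups during unsaturated pilots with the strongest stimulus, then stay comfortably below each group's bound.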